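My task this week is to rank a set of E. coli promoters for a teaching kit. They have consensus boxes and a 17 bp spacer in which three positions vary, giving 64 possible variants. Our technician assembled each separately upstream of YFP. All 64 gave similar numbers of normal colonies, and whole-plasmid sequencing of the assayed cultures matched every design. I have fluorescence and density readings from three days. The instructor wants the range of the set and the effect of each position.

With boxes this good, I should ask whether anything went missing before measurement. When colonies are picked from a pooled library of very strong promoters, the most active variants may never have grown. The survivors then understate the maximum and can overrepresent motifs that weaken transcription.

Here, all 64 possible variants were recovered, and the cultures we measured carried the intended plasmids. There is no unseen part of this set, so low-activity and promoterless libraries would have no loss to reveal.

I will go ahead with the standard analysis. I will subtract medium blanks, divide fluorescence by density, and remove the cells' autofluorescence. Then I will average each promoter across days and rank the means with their confidence intervals, without insisting on an order for close neighbors. For position effects, I will regress log expression on base identity at the three sites, including day as a factor, and inspect the residuals for interactions.

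The lowest and highest means give the instructor the range of this set under our growth conditions.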